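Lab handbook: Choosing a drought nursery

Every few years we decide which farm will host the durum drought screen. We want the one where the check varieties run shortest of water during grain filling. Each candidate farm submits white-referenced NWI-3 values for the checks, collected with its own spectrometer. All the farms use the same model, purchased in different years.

1. Compare mirrors and gratings first. Different optics can offset this 970 nm index despite white referencing, making the wrong farm look driest.
2. Scan identical wet and dry canopies simultaneously, matching geometry, panel and smoothing, to isolate instrument differences.
3. Add the mean reference-minus-other difference to each other unit's values, giving one scale. Use Deming regression if differences trend with wetness.
4. Verify on held-out plots, then trust only gaps exceeding combined calibration and sampling uncertainty.
5. Without paired scans, choose using leaf water potential, because farm and instrument remain confounded.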